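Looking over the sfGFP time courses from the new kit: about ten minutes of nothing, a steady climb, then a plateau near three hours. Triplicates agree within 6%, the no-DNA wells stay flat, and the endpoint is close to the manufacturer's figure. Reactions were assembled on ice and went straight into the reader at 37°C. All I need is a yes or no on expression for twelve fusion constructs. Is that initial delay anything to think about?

No, a ten-minute delay is normal. The reactions have to warm up from ice, mRNA has to accumulate, and the first sfGFP has to be translated, fold and mature its chromophore. Your tight triplicates, flat blanks and expected endpoint all say the kit is working.

Go ahead with the twelve fusions under the same conditions, with sfGFP and no-DNA wells on the plate. Read at three to four hours and call anything clearly above the blanks and their scatter a yes. Fusions may start later or finish lower than sfGFP alone.

If sfGFP is at the N terminus, truncated products can also glow, so check the size on a gel. Samples left unboiled in SDS buffer usually keep their fluorescence, letting you image the bands directly.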